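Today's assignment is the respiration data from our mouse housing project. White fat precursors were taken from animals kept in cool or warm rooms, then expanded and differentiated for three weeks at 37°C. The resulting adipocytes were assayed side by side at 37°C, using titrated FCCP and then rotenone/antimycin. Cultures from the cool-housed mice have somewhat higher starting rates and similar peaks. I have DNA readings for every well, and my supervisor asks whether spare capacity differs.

Could the analyzer's temperature be concealing a higher peak? That is a risk when adipocytes have adapted for days to something like 31°C and are then measured at 37°C, where their advantage in maximal rate can disappear. Here, though, only the donor animals experienced different temperatures. Every culture spent three weeks at 37°C and stayed there for the measurement, so the assay imposed no warming and the ordinary comparison is appropriate.

I'll take each well's rotenone/antimycin reading away from its starting and peak FCCP readings, and scale both to DNA. The corrected peak minus the corrected starting rate gives spare capacity. Then I'll average wells by donor and compare the housing groups, counting mice as replicates and allowing for any shared cages.

If basal respiration is higher, maxima are similar, and the difference in reserve holds up statistically, I'll tell my supervisor that cultures from cool-housed donors have less spare capacity. The existing run is sufficient for that analysis.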